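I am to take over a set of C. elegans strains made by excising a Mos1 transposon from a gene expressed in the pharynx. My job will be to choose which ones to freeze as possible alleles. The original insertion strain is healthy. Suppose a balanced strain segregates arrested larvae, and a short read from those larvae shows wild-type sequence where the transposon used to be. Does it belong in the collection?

Most people would first write it off as a precise excision with a background lethal, and I am tempted to. But that read tells me nothing about the rest of the gene, and running more amplicons on a gel wouldn't expose a change of a few bases.

In flies, lethal P-element excisions with clean sites can still be alleles and can carry tiny indels 1–2 kb away. That rests on one insertion, and the indels aren't proven causal. For Mos1 in worms it is only a risk, but I can check it with a cross.

I'll test this strain and its parent against a deficiency spanning the gene. If both complement, I'll outcross and map elsewhere. If only the excision fails, I'll test independent alleles and neighboring genes, then sequence the whole gene and flanks from homozygous larvae alongside the parent. Anything unique gets a second PCR and stays a candidate, since even rescue would implicate only the region supplied.

I'll freeze the strain now and classify it after the crosses.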